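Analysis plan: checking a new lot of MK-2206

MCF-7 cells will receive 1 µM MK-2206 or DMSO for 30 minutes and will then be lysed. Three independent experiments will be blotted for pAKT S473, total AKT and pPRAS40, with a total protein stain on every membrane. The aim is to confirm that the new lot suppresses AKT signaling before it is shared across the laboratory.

Total AKT can decline when cells spend many hours in an ATP-competitive inhibitor, making it an unsuitable reference in those experiments. This test uses an allosteric inhibitor for half an hour, so standard normalization applies. We will calculate pAKT/total AKT in each lane and divide by the matched DMSO ratio. The lot will pass if this ratio and stain-normalized pPRAS40 both fall beyond the variation among vehicle replicates, with even loading and steady total AKT. Any sample with unexpectedly weak total AKT will be checked for technical faults and rerun.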